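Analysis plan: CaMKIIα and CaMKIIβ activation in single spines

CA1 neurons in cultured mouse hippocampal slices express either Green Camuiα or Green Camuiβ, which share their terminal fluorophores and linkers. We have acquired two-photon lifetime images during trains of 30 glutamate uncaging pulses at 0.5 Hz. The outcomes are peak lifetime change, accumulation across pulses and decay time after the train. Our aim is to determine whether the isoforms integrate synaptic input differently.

Interpretation of all three outcomes will depend on verifying oligomeric state. Green Camuiβ appears to assemble incompletely in cell-line lysate, although its behaviour in spines is uncertain. Losing phosphorylation between neighbours should reduce accumulation and hasten decay, so even scale-independent measures are vulnerable.

The primary check will be fluorescence-detection size-exclusion chromatography of cleared HEK293 lysates on Superose 6. For each sensor, we will calculate the fraction of peak area eluting with its singly tagged, isoform-matched reference. Denaturing gels will test whether later peaks reflect cleavage. Correlation spectroscopy with a monomeric control will provide supporting evidence only, because one diffusion coefficient can conceal a mixture.

In spines, calmodulin-binding mutants should be silent, and α T286A and β T287A should decay faster than their parent sensors.

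Excess small species will trigger linker redesign or coexpression of untagged subunits, then repeated sizing and uncaging. Differences that vanish with restored assembly will be treated as probable artefacts. Those that persist may reflect isoform biology, with amplitudes requiring separate calibration. Pending these checks, we will attribute results to the sensors and identify assembly as a candidate explanation.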